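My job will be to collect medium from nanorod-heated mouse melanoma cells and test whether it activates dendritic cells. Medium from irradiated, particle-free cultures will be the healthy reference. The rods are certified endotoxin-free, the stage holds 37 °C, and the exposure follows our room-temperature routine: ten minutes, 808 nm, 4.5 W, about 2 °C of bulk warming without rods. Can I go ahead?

Endotoxin is everyone's first fear with dendritic cells, but the certification answers that for the rods. I'm less comfortable reusing a harmless setting from a colder baseline. The nearer cells begin to their thermal limit, the less input they can absorb, and an average for the liquid may miss their actual peak.

Here that puts my healthy reference at risk. Injured cells could release activating material of their own, narrowing the difference and making nanorod treatment look ineffective.

I shouldn't run it yet. Starting at 37 °C can divide the tolerable laser power by about three to five, probably through local heating with little margin left. A thermal dose worked out from 2 °C can miss this entirely. Though the figure rests on one setup, I'll regard 4.5 W as injurious.

First I'll give particle-free cultures 0 to 2.5 W in 0.5 W steps on that stage, in my collection volume. At 24 hours I'll measure metabolism, count cells and stain for death. I'll collect medium only at a power below the first decline that keeps 90% viability across three experiments.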